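A cell biologist naturally assumes that a well without a visible organoid held no progenitor. But some mammary progenitors make clones too small to see, and replating those wells yields colonies. Counting by eye shortchanges the populations with small clones.

Similarly, rejecting root DNA for poor absorbance ratios discards extracts that would amplify, since ultraviolet-absorbing contaminants need not block PCR. Each screen insists on a trait that some true positives lack.

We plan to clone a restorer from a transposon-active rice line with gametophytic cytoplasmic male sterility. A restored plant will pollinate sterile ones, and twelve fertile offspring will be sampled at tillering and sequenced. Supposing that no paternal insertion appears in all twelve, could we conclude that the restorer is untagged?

That inference relies on a unanimous match, which atypical positives can break. An insertion missing from one plant is our empty-looking well, and dismissing it might end a sound project.

In CMS-S maize, selection through pollen brings in new restorers, so fertile descendants can truly lack the original. Whether rice does this appreciably is only a suspicion. Unlike a small clone, an absent insertion can't be revealed by a more sensitive assay, so the check must be genetic.

1. Provisionally retain insertions found in ten or more plants.
2. Confirm each absence by PCR.
3. Cross the exceptions to sterile plants and map their restorers. A different location would excuse the absence.
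4. Withhold "untagged" until the near misses are resolved.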